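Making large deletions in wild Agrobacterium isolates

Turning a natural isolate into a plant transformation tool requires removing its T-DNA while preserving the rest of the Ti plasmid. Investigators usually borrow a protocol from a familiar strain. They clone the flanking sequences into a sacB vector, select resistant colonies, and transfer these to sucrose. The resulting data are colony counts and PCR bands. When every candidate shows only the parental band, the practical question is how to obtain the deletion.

The borrowed protocol assumes that a non-replicating vector integrates before being lost. This depends on the strain, and native resistance can disguise its failure. If junction PCR reveals no integrants, neither larger screens nor stronger counterselection will supply them.

A replicating donor should extend the opportunity for recombination across many generations. Because resistance then no longer signals integration, its two regions are labeled differently. The borderless pVS1 backbone carries sacB, a resistance marker and a red chromoprotein. The segment between the 1 kb arms carries spectinomycin resistance and sfGFP, enclosed by direct FRT repeats.

About eight transformants are grown individually overnight in nonselective liquid, allowing plasmid-free cells to arise. Plating on M9 with spectinomycin and 10% sucrose then favors cells that have kept the cassette alone. Some plasmid carriers survive sucrose, but their red color exposes them. Green, non-red colonies are restreaked and checked by PCR from outside both arms. Transient Flp expression reduces the cassette to one FRT scar, and genome sequencing confirms the result.

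Evidence across strains is thin, so yield should be judged from a pilot plating.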